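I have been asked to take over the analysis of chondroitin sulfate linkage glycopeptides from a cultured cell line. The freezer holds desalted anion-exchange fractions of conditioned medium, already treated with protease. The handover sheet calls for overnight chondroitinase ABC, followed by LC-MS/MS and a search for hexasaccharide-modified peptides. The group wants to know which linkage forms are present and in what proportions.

Those proportions depend on the digestion finishing, so what else is in these tubes? Anion exchange will have concentrated any nucleic acids in the medium, and they inhibit chondroitinase. I could end up with mainly octasaccharides while the search reports only the hexasaccharide minority.

Benzonase must therefore come first. I will run it at 37 °C for two hours in 50 mM Tris-HCl (pH 8.0), 2 mM MgCl2 and 1 mM CaCl2. Heat inactivation and ultrafiltration come next, and the lyase goes in last.

My search also needs to reveal unfinished chains. Starting from 993.2809 Da on serine, I will allow up to four increments of 379.1115 Da, plus sulfates at 79.9568 Da and sialic acid at 291.0954 Da.

The evidence behind this is narrow, and fractions with little nucleic acid may digest well anyway, so one aliquot will skip benzonase for comparison. I will also inspect the released sugars in negative mode. If tetrasaccharides make up less than about 1%, with nothing longer, I can call the digestion nearly complete.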